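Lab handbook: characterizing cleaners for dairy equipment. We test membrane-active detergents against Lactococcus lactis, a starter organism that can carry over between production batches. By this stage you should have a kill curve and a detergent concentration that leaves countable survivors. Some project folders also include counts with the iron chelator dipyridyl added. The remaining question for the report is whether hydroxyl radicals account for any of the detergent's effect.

1. Grow at least three independent cultures. Divide each between solvent and detergent, both with 0, 250 and 500 µM dipyridyl. The dose series reveals whether the chelator helps or harms.

2. Measure colony-forming units (CFU) and hydroxyphenyl fluorescein (HPF) fluorescence in every condition. Use flow cytometry, with undyed samples to establish background. The HPF reading from cells given both agents matters most. Dipyridyl can leave untreated cells unharmed while increasing the radical signal, DNA damage and killing from a membrane-active compound. Neither a chelator-only control nor rescue from another stress excludes this.

3. Calculate log reduction as log10(CFU without detergent / CFU with detergent) at each dipyridyl concentration. Matching the concentrations accounts for the chelator's own effect on counts.

4. Read signal and survival together, since counts cannot show that radicals were suppressed. When signal and killing both decrease, radicals may contribute. When the signal reaches baseline and killing remains, they are probably not required. When the signal persists or grows, the result is inconclusive. Greater killing points to a chelator interaction, and unchanged killing could in principle conceal offsetting benefit and harm.

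5. Compare killing and HPF in air and without oxygen, omitting chelator, even if dipyridyl protected. This gives evidence independent of chelation. Use anaerobic starters and oxygen-purged medium, and verify that an obligate aerobe cannot grow. If killing is undiminished, reactive oxygen is not required, although it may play a part in air.

6. Limit the report to what you measured. With unchanged counts alone, state that suppression was not verified and the role of radicals remains open. If chelation lowered the signal and the anaerobic results agree, interpret the test normally, remembering that HPF is not fully specific.

The evidence for this adverse interaction is limited and comes from E. coli, and other laboratories see protection with other compounds. Use steps 1–4 to find out how your detergent and strain behave.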